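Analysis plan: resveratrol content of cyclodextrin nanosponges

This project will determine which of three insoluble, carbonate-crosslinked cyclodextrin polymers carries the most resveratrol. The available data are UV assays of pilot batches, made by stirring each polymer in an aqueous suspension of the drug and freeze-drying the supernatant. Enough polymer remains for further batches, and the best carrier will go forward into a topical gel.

Pilot values may understate capacity roughly tenfold, because water dissolves little resveratrol and sedimented carrier was discarded. Complete dissolution appears to outweigh water's stronger cavity binding. Each polymer that tolerates absolute ethanol will therefore be stirred at 5 mg/mL in 10 mg/mL ethanolic resveratrol (48 hours, dark, room temperature), filtered off and dried (three days, 25 °C). Because evidence across drugs is lacking, identically recovered water and 50% ethanol batches will be included. Selection will rest on extracted loading, 100 × drug mass / carrier mass, after checking for surface deposits against physical mixtures.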